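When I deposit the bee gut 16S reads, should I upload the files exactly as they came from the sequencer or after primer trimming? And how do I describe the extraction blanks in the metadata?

Upload the demultiplexed FASTQ files as they came from the sequencer, with forward and reverse files for each sample and no trimming, filtering or merging, so that others can process them their own way. Give the primer sequences and target region in the library description, and say that the primers are still present. If the facility already removed them, deposit what you received and say so.

Register each blank as its own BioSample in the same project, with a clear name such as extraction_blank_batch1. For the organism, "metagenome" is a common choice, with "insect gut metagenome" for the real samples. Enter "not applicable" for host fields, or "missing: control sample" where the checklist accepts it, and add an attribute describing it as a negative extraction control containing reagents only.

Record the extraction batch, kit lot and sequencing run for both blanks and guts, so that anyone screening for contaminants can match them up. Include blanks with very few reads, and mention any with none in your methods. Add a unique replicate identifier too, because NCBI rejects samples that differ only in name, title or description.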